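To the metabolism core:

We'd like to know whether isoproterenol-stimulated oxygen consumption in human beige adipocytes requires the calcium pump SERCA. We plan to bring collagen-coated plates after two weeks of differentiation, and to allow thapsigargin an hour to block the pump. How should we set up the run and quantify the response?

Reply: Your inhibitor will be acting before the response begins, so it could alter the value you measure from. An inflated starting value makes an undiminished outcome look weak. Spray researchers meet this when bubbles enlarge a droplet, lowering its spread relative to its initial size.

In mouse UCP1-knockout brown adipocytes, thapsigargin can push up resting respiration with no change in the peak, mimicking inhibition. We can only suspect this in your cells, so we'll measure it.

Please bring the plates untreated. We'll record a baseline, inject thapsigargin or vehicle, read every six minutes for an hour, then add isoproterenol. We won't subtract post-drug readings or inhibitor-only wells. SERCA dependence is supported only if peak minus pre-drug baseline falls, with toxicity excluded.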